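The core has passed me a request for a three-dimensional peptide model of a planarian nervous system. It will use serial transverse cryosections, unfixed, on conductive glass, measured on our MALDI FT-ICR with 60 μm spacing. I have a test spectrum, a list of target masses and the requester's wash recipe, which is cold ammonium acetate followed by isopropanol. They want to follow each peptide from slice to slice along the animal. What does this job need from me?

Above all, it needs slices that keep their shape. Washed planarian tissue can crack under nitrogen or in a desiccator, and each slice would break differently, spoiling the alignment. Mass resolution can't repair that. Since the pull of evaporating liquid is the probable cause, I'll dry through supercritical CO₂, where no liquid surface forms.

First I must check that our slides fit the critical point dryer. Each will go from its 30 s isropanol wash into enough isopropanol to cover it in the chamber, with no chance to dry between. I'll fill gently with dry liquid CO₂ and flush for 4 min, extending that until the solvent is gone. After 4 min beyond 31 °C and 1200 psi, I'll let the warm chamber down slowly to 550 psi and vent. Matrix comes afterward.

I expect fewer cracks and peptides that stay put, but the evidence is slim and concerns silicon mounts. Using a spare animal on glass, I'll dry neighboring slices each way and score cracks, peptide intensity and signal beyond the tissue edge.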